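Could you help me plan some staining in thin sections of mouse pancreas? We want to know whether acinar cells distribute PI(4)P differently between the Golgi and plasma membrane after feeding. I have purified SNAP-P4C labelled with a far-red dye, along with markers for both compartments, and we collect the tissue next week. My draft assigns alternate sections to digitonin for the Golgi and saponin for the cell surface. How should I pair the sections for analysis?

Stain every section with saponin and read both pools in the same cells. Alternating detergents is a requirement of PI(4)P antibodies. Recombinant P4C shows plasma membrane, Golgi and endosomes together, so your draft would give up pairing that you could have for free. Add an endosomal marker too.

Fix for 20 minutes at room temperature with 4% paraformaldehyde and 0.2% glutaraldehyde in PBS, prewarmed to 37°C. Rinse, then quench for 20 minutes with 50 mM ammonium chloride. On ice, give the sections 45–60 minutes in 500 nM probe, 0.5% saponin and 5% BSA, made in 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂, pH 7.2. After three cold washes, post-fix in 2% paraformaldehyde for 10 minutes cold and 10 at room temperature. Quench, rinse and mount.

Compare fed and fasted mice using each cell's background-subtracted Golgi to plasma membrane intensity ratio as a relative index. Thin tissue does stain, but evidence for simultaneous detection is mostly qualitative and from HeLa cells, so first confirm overlap with each marker in spare sections.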